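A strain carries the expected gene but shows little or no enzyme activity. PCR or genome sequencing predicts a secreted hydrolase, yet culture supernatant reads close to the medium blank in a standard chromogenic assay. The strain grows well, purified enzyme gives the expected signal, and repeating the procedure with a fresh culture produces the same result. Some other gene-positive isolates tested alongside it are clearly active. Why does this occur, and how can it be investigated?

Most often the gene is not expressed under those conditions, since regulation varies between strains. Start by assaying supernatant, washed cells and lysate from exponential and stationary cultures, alongside an active isolate.

- If all fractions are negative, try medium containing the natural substrate without glucose or other repressing nutrients, and check transcription by RT-qPCR.
- If induction fails, inspect the full gene, promoter and regulators, because a positive PCR can hide frameshifts, stops or active-site changes.
- If activity stays with the cells, the enzyme is anchored or poorly exported, so check its signal peptide and secretion machinery.
- If activity appears and then fades, suspect proteolysis and harvest earlier.

If it remains unexplained, express both isolates' alleles in an enzyme-negative host to separate a defective protein from a strain effect.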